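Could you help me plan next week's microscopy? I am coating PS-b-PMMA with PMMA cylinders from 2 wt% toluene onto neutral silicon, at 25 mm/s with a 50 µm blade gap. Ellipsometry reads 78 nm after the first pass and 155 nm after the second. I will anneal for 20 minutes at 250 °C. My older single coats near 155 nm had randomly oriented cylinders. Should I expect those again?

You may well get vertical cylinders instead. Your thickness nearly doubled, which suggests that the lower coat is still there. Each layer can apparently form domains before the two mix, and that early orientation can outlast your anneal. Your older films had no such boundary.

Give your first microscope session to a single 78 nm coat annealed the same way. If its cylinders stand upright, predict that both layers will do likewise, line up, and fuse into continuous columns.

Then prepare four double coats and four single coats, all near 155 nm. Pull one of each from the hotplate at about 5, 60, 300 and 1200 seconds, cooling them quickly below the glass transition. A difference that fades is transient, while one that remains points to kinetic trapping.

Spend the remaining time on cleaved edges, after infiltrating the PMMA with metal oxide and stripping the polymer. Top views cannot establish continuity, and seamless columns may still have started separately. The mechanism has not been observed directly, so trust your sections over my forecast.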